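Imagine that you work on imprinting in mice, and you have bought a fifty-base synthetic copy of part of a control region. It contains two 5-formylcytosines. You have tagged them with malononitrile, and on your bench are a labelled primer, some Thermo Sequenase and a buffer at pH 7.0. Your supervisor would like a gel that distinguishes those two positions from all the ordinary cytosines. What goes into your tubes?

Less dATP and more dGTP. If you remember one thing today, make it that. Yes, this adduct is famous for reading as T, so you want to feed it A. But at this pH the enzyme will accept G there as well, and it is after inserting A that it gets stuck. Stuck strands make bands in every lane. Why should G fit? Possibly the protonated adduct offers it three hydrogen bonds, although that is unsettled.

So write down 37.5 micromolar dATP and 150 micromolar dGTP. The other two dNTPs are 75 each. In ten microlitres you want three picomoles of primer, four of template and two units of enzyme. Insertion at the adduct is sluggish, so give it two hours at sixty degrees.

You need four familiar tubes, with 1.125 micromolar ddATP, 4.5 of ddGTP, 2.25 of ddCTP or 3 of ddTTP. Will those satisfy your supervisor? No, because the adduct picks up some ddGTP, just as cytosine would.

That is why you have a fifth tube, containing 112.5 micromolar 3,7-dideaza-ddATP. Plan ahead, as someone may have to synthesise it. Stay at pH 7.0, where it is protonated and picks the adduct over T, and dilute it if the Ts start showing up. Your sixth tube gets no terminator at all. You believe a site only when lane five is strong beyond that background.

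Suppose lane six still shows a big pile-up. Push dATP down further against dGTP, moving each normal terminator in step with its partner. Compare the pile-up with the full-length band, and watch that you don't starve the enzyme of A elsewhere. A little pausing may stay. Mass spectrometry can tell you what those strands incorporated.

We have only slender, qualitative evidence here, from short synthetic DNA. Change the enzyme, pH or length and you must test the ratio again. It isn't validated for mouse genomic DNA or PCR. And keep it out of C-to-T assays, where A is your signal.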